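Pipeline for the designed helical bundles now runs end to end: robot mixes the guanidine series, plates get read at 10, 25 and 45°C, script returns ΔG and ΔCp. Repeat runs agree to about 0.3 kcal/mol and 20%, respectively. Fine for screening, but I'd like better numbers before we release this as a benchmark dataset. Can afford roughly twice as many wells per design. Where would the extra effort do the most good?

Spend most of it on more temperatures. Three temperatures determine a three-parameter stability curve exactly, so you currently have no test of the model. I'd use six, around 5, 15, 25, 40, 55 and 65°C, as your reader and designs allow. Range matters most where the model holds, because the curvature signal grows with the square of the span. Seal the plates well and check that the signal recovers on cooling. If it does, you can read one plate at every temperature and put the spare wells into an independently mixed series on another day.

Check the cold end, since apparent ΔG can plateau there instead of falling, which reproducibly biases ΔCp low. Your bundles may not do this, so confirm equilibration, fit without the coldest points and compare them with the extrapolation. Keep them unless they deviate systematically beyond replicate and prediction error, and report any exclusions.

Fit each design's raw curves globally, with m varying linearly with temperature. Use your screening midpoints to place about half the wells in the transition region, keeping four or five on each baseline. For designs that barely unfold, extending the guanidine range comes first.

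Before committing, look at your existing repeats. If designs shift together between runs, the error is probably in guanidine concentration or temperature, and calibration will help more than extra points. Check robot-mixed dilutions by refractive index, measure temperature in the wells, and include a reference protein on every plate.

For the release, check about ten varied designs by CD, since helical bundles can give reproducible curves without being two-state. Publish raw data, midpoints and m-values alongside ΔG and ΔCp, with errors from independent runs.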